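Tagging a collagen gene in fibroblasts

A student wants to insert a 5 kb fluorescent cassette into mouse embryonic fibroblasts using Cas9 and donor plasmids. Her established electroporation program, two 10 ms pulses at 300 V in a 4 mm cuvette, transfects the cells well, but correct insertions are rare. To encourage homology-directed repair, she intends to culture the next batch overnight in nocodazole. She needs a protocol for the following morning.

Overnight nocodazole makes fibroblasts much more sensitive to electroporation, so her established program could kill most of them. She should limit arrest to 15 hours and start at 250 V, where most should survive. Because pretreatment adds little knock-in, a better option may be to pulse untreated cells normally with 70 µg/ml nocodazole in the cuvette, then plate them drug-free. Apparent knock-in can rise roughly fourfold. Evidence is narrow and laboratories disagree, so she should check survival against unpulsed arrested cells and compare junction-confirmed insertion against a matched DMSO control.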